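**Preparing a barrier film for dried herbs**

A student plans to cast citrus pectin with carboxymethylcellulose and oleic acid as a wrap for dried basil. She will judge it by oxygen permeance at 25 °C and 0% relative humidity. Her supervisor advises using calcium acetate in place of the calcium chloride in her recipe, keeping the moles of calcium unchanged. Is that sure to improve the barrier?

Left with chloride, this blend is cast at about pH 3.5 and forms a film that passes more dry oxygen than its acetate or propionate counterpart. Adjusting the chloride dose leaves the effect of the anion unexplored.

So yes, the substitution works for this kind of film under these conditions, although laboratories differ in what they find and her own gain needs confirming. Sixfold is roughly the ceiling, and a much smaller improvement is possible. Acetate lifts the pH by about one unit, which perhaps exposes more carboxylates to calcium, but the substitution does not rely on that explanation.

For every 3.0 g of pectin, she should dissolve 335 mg calcium acetate monohydrate (1.9 mmol) in 25 mL water and stir it in vigorously at 75 °C for 30 minutes. She then casts at least four independent films, alongside four with equimolar chloride, and compares dry permeance multiplied by thickness. A disappointing result calls for checking pinholes, cracks, leaks and instrument range before reverting. A drop larger than the replicate spread means she should keep acetate.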